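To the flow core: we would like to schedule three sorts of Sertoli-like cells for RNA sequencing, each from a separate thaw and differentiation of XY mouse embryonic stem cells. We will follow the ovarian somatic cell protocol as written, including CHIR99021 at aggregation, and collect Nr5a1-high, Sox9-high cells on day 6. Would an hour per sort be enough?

People usually stumble over replicate independence, but separate thaws and differentiations take care of it.

Sorting time depends on how common the target is, and your recipe starts with a stimulus that also promotes the competing cell type. Such a stimulus may leave a bias long after washout. That is the unproven explanation for what follows CHIR99021, a WNT activator, in this protocol: even XY cells become ovarian-like. Your gate would be nearly empty in all three runs, and longer bookings would not rescue them.

Please revise the culture before reserving. Retain CHIR99021, then add 20 μM IWR1 on day 4 to inhibit WNT. Keep BMP4 at 20 ng/mL, whatever its ovarian reputation, and FGF9 at 2 ng/mL, ideally with 10% KnockOut Serum Replacement. Move the sorts to day 8, since differentiation is incomplete on day 6. Bring us one pilot with and without IWR1, and we will set the booking length from its Nr5a1-high, Sox9-high, PDGFRα-negative fraction.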